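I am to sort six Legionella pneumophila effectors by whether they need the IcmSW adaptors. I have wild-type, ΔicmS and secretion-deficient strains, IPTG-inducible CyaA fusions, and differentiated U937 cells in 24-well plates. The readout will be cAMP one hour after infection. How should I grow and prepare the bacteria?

Every assignment will rest on a single mutant, which I would be trusting to be normal in all other respects. But parts of a machine depend on one another, and if my change breaks two things, I will charge both to the one I meant to break. I remember the yeast Orc4 mutation used to stop ATP hydrolysis. It also weakens DNA binding under stringent conditions, making hydrolysis seem more important than it is.

What I need preserved is the secretion apparatus, and its condition happens to depend on culture age. Without IcmS, the ClpAP protease removes the coupling protein DotL at entry into stationary phase. With customary motile cultures, I could label all six dependent, whatever they really need. Matching the strains' ages won't rescue me, since only the mutant loses DotL.

Fortunately, Dot/Icm works during exponential growth, and IPTG will supply the fusions. I'll blot hourly samples for DotL to find my window. Then I'll induce in early exponential phase for about 2.5 hours and harvest in late exponential phase, with density still rising and DotL intact. SdeA will be my dependent control and RalF my independent one. If RalF export falls in the mutant despite equal expression, I'll harvest earlier.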